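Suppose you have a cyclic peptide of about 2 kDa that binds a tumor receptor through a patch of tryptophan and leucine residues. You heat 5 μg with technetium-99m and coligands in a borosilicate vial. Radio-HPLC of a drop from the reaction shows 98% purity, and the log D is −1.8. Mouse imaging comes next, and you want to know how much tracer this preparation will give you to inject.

A chromatogram describes only the liquid you sampled. Whatever is on the wall never reaches the detector, and a complex that prefers water overall can still cling by one hydrophobic patch. At 5 μg, ordinary glass can keep over 80%, at least double what generic binding capacities may suggest. So plan on less than a fifth. The evidence for that figure is thin, which is why you count both the withdrawn liquid and the emptied vial. Recovery is decay-corrected withdrawn activity divided by starting activity.

To improve it, label 5, 15 and 30 μg in silanized vials, with a plain vial for comparison, at your real volume and temperature. Some loss may remain.

Won't the extra peptide spoil the image? It need not. A little carrier probably fills binding sites outside the tumor, while a lot competes inside it, so uptake can peak at intermediate molar activity. Locate that range by biodistribution for your own tracer, pick a mass within it that recovers reproducibly, and confirm at full scale.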